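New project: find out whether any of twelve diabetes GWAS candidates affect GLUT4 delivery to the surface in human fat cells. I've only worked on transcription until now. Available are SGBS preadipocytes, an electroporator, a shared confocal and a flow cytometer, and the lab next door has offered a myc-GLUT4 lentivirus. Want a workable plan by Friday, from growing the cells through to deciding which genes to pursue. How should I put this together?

I'd knock down each gene in differentiated SGBS cells and measure endogenous surface GLUT4 by flow. Tagged GLUT4 can respond normally to insulin yet miss knockdown effects, so you could discard real candidates. Whether this happens in SGBS is uncertain. Knocking down after differentiation helps separate trafficking from adipogenesis. Allow three to four months.

- Check which candidates are expressed in SGBS adipocytes. Get an antibody against extracellular GLUT4, such as LM052, and confirm that GLUT4 siRNA reduces staining.
- Grow early-passage cells in DMEM/F12 with 10% serum, biotin and pantothenate. Freeze a large bank, because differentiation fades with passage.
- Differentiate near confluence, serum-free, with 10 µg/ml transferrin, 20 nM insulin, 100 nM cortisol and 0.2 nM T3. Include 2 µM rosiglitazone, 25 nM dexamethasone and 250 µM IBMX for the first four days.
- Electroporate siRNA pools around day 8 to 10 and assay 72 to 96 hours later, checking knockdown by qPCR. Include non-targeting, RAB10 and STX16 siRNAs. AKT2 and TBC1D4 knockdowns are less dependable controls.
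- Withdraw insulin overnight, then give 0, 1 or 100 nM for 20 minutes in bicarbonate-buffered medium. Stain live, cold and without glucose, detach gently and gate on live, lipid-rich cells. Measure total GLUT4 in permeabilised parallel wells with a C-terminal antibody.

Pilot the controls first, aiming for a reproducible response of about twofold, abolished by 100 nM wortmannin. Adipocytes float and break easily, so if recovery is poor, stain them attached and use the confocal. If electroporation kills too many, try lipid transfection.

If the antibody fails, use plasma membrane fractionation with glucose uptake. To use the virus, confirm that myc is extracellular, transduce at low multiplicity, and check that about ten known regulators give matching knockdown effects on reporter and endogenous GLUT4, with surface transferrin receptor as a control in both lines. Retest reporter negatives in untransduced cells before dropping them.

Run three independent differentiations and examine surface and total GLUT4 separately at each dose, since fold response hides basal changes and surface/total ratios hide protein loss. Pursue genes that shift surface signal consistently, say by 25%, with two individual siRNAs and unchanged lipid content and adiponectin expression. Then use phospho-Akt to separate signalling from trafficking, and confirm with glucose uptake.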